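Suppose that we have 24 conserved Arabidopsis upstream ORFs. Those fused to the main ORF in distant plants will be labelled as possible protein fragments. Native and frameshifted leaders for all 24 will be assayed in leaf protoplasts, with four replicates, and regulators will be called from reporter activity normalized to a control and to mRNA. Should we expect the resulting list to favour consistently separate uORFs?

The label sorts candidates by their resemblance to a typical positive. When such a judgement controls what gets examined, unusual true cases go missing, as when counting only visible mammary organoids overlooks progenitors that make tiny clones.

Fusion could do the same, because a real plant regulator may be fused in roughly a quarter of its homologous transcripts. A screen that discards candidates therefore needs a calibrated cutoff, about 0.3 in plants.

Here, however, the label discards nothing. All 24 candidates reach the same assay, and the calls depend on that assay alone. A labelled uORF that represses translation will be counted just as an unlabelled one would. We should expect no bias from the labelling, and can run the experiment as written.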